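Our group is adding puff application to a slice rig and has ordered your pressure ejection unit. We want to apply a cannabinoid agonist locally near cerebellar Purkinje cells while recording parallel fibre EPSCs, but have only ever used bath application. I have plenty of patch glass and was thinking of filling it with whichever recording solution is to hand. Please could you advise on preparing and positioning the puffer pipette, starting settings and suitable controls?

Fill the pipette with agonist in your external solution, never internal, whose high potassium or caesium would depolarise nearby cells and fibres. HEPES-buffered ACSF at pH 7.4, matched to the bath osmolarity, is best because bicarbonate solution drifts alkaline in an ungassed pipette. Include any blockers present in the bath.

I would start with 5 µM WIN 55,212-2, diluted fresh from a 10 mM DMSO stock, giving 0.05% DMSO. It sticks to plastic, so prepare it in glass, and filter the saline before adding the drug. Around 10 to 20 µM Alexa 594 lets you see the plume.

Your patch glass is fine. Pull tips of about 2 µm, or 2 to 4 MΩ, backfill and tap out bubbles. The CB1 receptors are on parallel fibre terminals, so aim at the stimulated part of the dendritic tree, from 20 to 50 µm away and just above the slice surface. Arrange for bath flow to carry the drug away from unused tissue, and keep the pipette withdrawn during the baseline to avoid leakage onto the synapses.

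Try 2 to 5 psi for 1 to 5 seconds, checking ejection with dye first. If the tissue moves, lower the pressure. If the effect is weak, lengthen or repeat the puff before raising pressure. Evoke pairs of EPSCs 50 ms apart every 10 to 20 seconds, with a stable five-minute baseline, and monitor series resistance. Expect a smaller first EPSC and a higher paired-pulse ratio, developing over tens of seconds to minutes. WIN washes out poorly, so use a fresh slice for each application.

The essential controls are an identical vehicle puff, including DMSO and dye, and block by 2 to 5 µM AM251, preincubated for at least 20 minutes. If puffing does nothing, bath apply 2 to 5 µM WIN for 10 to 15 minutes. Depression then points to a delivery problem, usually a blocked tip or a plume missing the active synapses.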